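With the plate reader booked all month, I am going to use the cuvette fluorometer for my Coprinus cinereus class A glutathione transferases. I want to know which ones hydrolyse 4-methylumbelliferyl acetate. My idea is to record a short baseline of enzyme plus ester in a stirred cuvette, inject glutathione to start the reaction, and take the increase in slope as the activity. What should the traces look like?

My baseline may already be the reaction. These enzymes cleave the ester slowly without glutathione, in a cuvette just as in a well. At 5 mM, glutathione will accelerate some isoforms and leave others undetectable. It also attacks the ester itself, so a steeper trace after injection proves little.

I will instead record four separate traces for up to an hour: enzyme without glutathione, enzyme with 5 mM, and an enzyme-free partner for each. Any isoform whose initial slope clearly exceeds its partner's in either condition goes on my active list.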